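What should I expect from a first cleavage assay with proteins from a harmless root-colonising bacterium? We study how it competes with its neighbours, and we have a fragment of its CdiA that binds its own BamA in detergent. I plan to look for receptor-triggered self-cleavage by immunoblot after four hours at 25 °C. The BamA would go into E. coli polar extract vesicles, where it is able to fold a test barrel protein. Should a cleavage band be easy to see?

The detail that stands out is that your vesicles are validated only for barrel folding. With E. coli BamA and an EC93 CdiA fragment, self-cleavage can be undetectable in that same extract yet efficient in DMPC (14:0 phosphatidylcholine). Whether your pair behaves that way is unknown, so treat a blank blot from active proteins as a real risk.

Try DMPC first, within a small screen that also includes your extract and a shorter lipid such as 12:0 phosphatidylcholine. Make each with and without BamA, and blot samples from zero and four hours. Keep the temperature steady, because DMPC melts near 24 °C. This takes a day or two.

Cleavage in DMPC can exceed 70%, with about 10% in empty vesicles, but both your numbers and your best lipid may differ. For any lipid that fails, check that BamA was recovered, is folded and faces outward. If nothing works, recheck the proteins and their binding. If the empty vesicles cleave almost as much, alter the lipid or temperature. Carry on with whichever lipid gives a clear BamA-dependent increase.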